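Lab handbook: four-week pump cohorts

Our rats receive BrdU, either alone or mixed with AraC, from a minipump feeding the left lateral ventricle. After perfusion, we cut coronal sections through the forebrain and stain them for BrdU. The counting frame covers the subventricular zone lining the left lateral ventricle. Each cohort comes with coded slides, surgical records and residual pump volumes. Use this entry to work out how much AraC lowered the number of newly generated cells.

A hasty report can mistake poor drug reach for an absence of new cells when the counted region lies far to the side, as the medial amygdala does. That case calls for systemic BrdU and separate validation of AraC. Our progenitors divide right beside the infused fluid, so the ordinary comparison applies.

1. Check cannula tracks and residual volumes, because a misplaced cannula or failed pump changes exposure.
2. Count matched sections while the slides are still coded, so that expectations cannot influence scoring. Avoid the cannula track, where injury stimulates division.
3. Average the sections within each rat, because the animal is the unit that received treatment.
4. Calculate the fractional reduction as 1 − (AraC group mean ÷ BrdU-only group mean), and give a confidence interval to show its precision.
5. Report this as suppression in the subventricular zone. No change of labeling route is needed, because ventricular delivery reaches this tissue. Avoid calling the treatment selective, since other regions bordering the ventricles are exposed too.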